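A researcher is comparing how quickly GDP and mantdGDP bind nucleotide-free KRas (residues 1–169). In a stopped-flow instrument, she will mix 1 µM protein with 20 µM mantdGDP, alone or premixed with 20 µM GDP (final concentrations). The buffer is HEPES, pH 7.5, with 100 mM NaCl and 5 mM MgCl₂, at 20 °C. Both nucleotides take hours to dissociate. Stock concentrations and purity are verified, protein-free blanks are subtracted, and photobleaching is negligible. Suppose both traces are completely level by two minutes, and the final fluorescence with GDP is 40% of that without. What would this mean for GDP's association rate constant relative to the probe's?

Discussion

First establish what sets the plateau. Dissociation takes hours, so over two minutes each KRas molecule keeps whichever nucleotide it captures first. The level trace therefore records a kinetic partition, with negligible drift towards equilibrium. The ratio of GDP-bound to probe-bound protein equals the ratio of their association rate constants multiplied by the ratio of their free concentrations.

Those concentrations start equal at 20 µM, and only 1 µM is consumed altogether. A split of 0.6 to 0.4 removes 3% of the GDP and 2% of the probe, which changes the inferred ratio by less than 1%. Any inactive protein reduces both signals equally and cancels.

Next consider whether 40% fluorescence means 40% occupancy. Probe alone fills all available sites, and subtracting the blank leaves the enhancement on binding, which is proportional to the amount of complex. Both mixtures contain the same total probe, so its inner filtering is essentially the same, and GDP does not absorb at the usual mant excitation or emission wavelengths. The deoxy probe also avoids the mixture of 2′ and 3′ isomers that might otherwise differ in binding and brightness. Occupancy can thus be read directly.

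Finally, Ras binds nucleotide through a loose initial complex followed by an isomerisation, so observed rates can begin to saturate at these concentrations. However, both nucleotides compete for the same pool of empty protein. Tying up some of that pool slows both routes by the same factor, leaving the partition governed by their effective second-order constants. The endpoint gives that ratio, although it does not separate the two steps.

The probe has therefore captured 40% of the protein and GDP 60%, and at equal concentrations the rate constant ratio is 0.60 divided by 0.40. GDP associates about 1.5 times as fast as mantdGDP under these conditions. This reading is secure to within the precision of the two amplitudes.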